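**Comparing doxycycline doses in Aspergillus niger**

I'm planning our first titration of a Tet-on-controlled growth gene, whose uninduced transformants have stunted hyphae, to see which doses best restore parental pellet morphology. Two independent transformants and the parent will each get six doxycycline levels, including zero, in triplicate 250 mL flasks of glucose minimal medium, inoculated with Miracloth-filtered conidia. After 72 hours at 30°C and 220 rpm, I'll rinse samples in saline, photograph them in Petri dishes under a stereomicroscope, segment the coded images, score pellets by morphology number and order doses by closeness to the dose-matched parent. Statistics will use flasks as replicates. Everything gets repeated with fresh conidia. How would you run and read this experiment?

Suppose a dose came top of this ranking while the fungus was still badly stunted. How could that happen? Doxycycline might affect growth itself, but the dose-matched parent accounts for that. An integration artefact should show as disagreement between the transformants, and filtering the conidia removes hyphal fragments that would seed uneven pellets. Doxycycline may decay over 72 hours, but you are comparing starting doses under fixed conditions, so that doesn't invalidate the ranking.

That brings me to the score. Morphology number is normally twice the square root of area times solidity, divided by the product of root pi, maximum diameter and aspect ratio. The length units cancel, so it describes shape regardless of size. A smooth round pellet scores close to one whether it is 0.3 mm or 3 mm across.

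Measuring diameter would fill that gap, but could shape itself improve without the number moving? Solidity is in the numerator and aspect ratio in the denominator, so a pellet that becomes both rounder and more ragged can keep the same score. Your titration could well produce such pellets. If intermediate doses restore long hyphae over only part of the surface, those tufts would lower solidity while elongation improves. Real rescue would then look like no response, in both transformants and again with fresh conidia. That is only a risk for your strains, but requiring a parental score could make you reject useful doses.

I'd keep the cultures as planned and plot the measurements separately against dose, ranking on the flask-level gaps from the matched parent in diameter, aspect ratio and pelleted share of fungal area. Wherever solidity moves against those measures, examine the pellet edges under the microscope, and leave it out of the ranking if the raggedness is healthy outgrowth.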